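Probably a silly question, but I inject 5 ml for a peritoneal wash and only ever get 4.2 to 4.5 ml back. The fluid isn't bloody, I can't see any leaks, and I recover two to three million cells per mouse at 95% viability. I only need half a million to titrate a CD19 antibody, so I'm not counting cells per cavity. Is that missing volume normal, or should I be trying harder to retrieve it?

Yes, that's normal, and there's no need to try harder. Getting 4.2 to 4.5 ml back from 5 ml is good recovery. The rest stays between the gut loops and around the organs, and chasing it risks nicking a vessel or the bowel.

Two to three million cells at 95% viability is a healthy yield and at least four times what you need, so keep them on ice and get on with the titration.

Peritoneal washes are rich in B cells, so you should see a clear CD19+ population. Use Fc block, try about six twofold dilutions starting at the recommended concentration, and keep cell number and staining volume constant. Gate on lymphocytes so that autofluorescent macrophages don't distort the negative population, then choose the lowest concentration that gives near-maximal separation.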